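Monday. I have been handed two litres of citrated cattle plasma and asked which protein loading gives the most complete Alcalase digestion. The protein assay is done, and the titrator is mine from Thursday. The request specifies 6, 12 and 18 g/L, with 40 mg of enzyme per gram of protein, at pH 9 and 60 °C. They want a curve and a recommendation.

Ordinarily I would dilute with water and take 6 g/L as my uninhibited reference. But salts and anticoagulant travel with the protein, so each milligram of enzyme would face the same amount in every vessel. Even my reference could read about a third low, and a downward slope could pass for substrate inhibition.

So I will keep some plasma back and dialyse the rest cold in 14 kDa tubing, replacing the distilled water until it stays near 1 µS/cm. That makes the existing assay obsolete. I need a new one before working out dilutions and doses.

I will run all three loadings dialysed, plus 6 and 18 g/L untreated. Percent hydrolysis is 100 times the milliequivalents of base, divided by (grams of protein × 0.992 × 8.3). The gap tells me what dialysis changed, and I will check it by measuring free amino groups. If the slope vanishes, I cannot attribute it to protein concentration.

The evidence covers just one plasma source, so I need those untreated controls. Naming citrate would require adding it back.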